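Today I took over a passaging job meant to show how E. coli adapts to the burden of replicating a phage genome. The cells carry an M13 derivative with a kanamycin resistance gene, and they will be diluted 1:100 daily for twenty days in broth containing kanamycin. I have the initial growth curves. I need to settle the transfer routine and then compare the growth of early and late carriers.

Filamentous phage genomes are imperfectly inherited, so dividing hosts sometimes produce phage-free daughters. When nothing selects for the phage, it can disappear during passaging, and adding about 1% uninfected ancestor at each transfer helps maintain it. Here, however, the phage encodes kanamycin resistance and the broth contains kanamycin, so cured daughters cannot take over. I will simply move 2 µl into 198 µl of selective broth daily and compare growth as planned. Selection does not guarantee virion production, but my question concerns only carriage of the genome.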